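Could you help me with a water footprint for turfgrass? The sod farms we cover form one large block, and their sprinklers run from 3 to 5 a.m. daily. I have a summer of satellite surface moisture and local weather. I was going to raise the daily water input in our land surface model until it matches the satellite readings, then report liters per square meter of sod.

A quick fit could overstate your footprint by about half while tracking weekly changes beautifully. Spreading water across 24 hours can leave modeled soil systematically drier than pulsing it, so the fit adds water. Even 0.01 cm³/cm³ can shift the answer by 20% or more.

Apply every candidate amount between 3 and 5 a.m. Other groups report mixed results, so check your model too. Run equal water both ways, then divide the moisture difference at overpass times by the moisture gained per extra millimeter applied. That approximates the shortcut's error in millimeters.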